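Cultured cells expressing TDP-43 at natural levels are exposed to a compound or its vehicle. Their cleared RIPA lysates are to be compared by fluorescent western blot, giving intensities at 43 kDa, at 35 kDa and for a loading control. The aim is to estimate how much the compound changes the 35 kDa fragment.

Write the unsaturated intensity at 35 kDa as I = sF + B, where F is the fragment amount, s is the antibody's sensitivity to it, and B is local background. With equal loading, (I − B) for treated cells divided by (I − B) for vehicle gives the fold change, because s cancels.

That cancellation is useful only while sF clearly exceeds the noise. Since basal F is small, s must be large. Otherwise both lanes report noise, concealing even the decline of over 50% that GSK3 inhibition can cause. Longer exposure also increases B.

Neither a bright full-length band nor immunogen overlap establishes s. Proteintech 10782-2-AP offers both, yet can miss the endogenous fragment. Start instead with Abcam ab57105, and require a vehicle signal that would stay measurable at well under half strength. Then calculate background-subtracted fragment/loading control and fragment/full-length, each relative to vehicle.

The algebra cannot tell us which antibody is more sensitive. That preference is empirical, with mixed support across laboratories, so test both on your own vehicle lysate.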